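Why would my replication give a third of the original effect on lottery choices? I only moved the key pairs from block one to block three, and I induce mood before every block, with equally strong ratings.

The move itself is the likeliest cause. Inducing mood again can restore the feeling while its influence on choices shrinks from block to block, so strong ratings are quite compatible with a small effect in block three. The reason is uncertain, but familiarity may contribute. By then, people have had two blocks in which to settle on a way of choosing, such as taking the better odds or roughly multiplying probability by payoff.

If you show lottery outcomes, earlier wins and losses are another good candidate, because they shift both expectations and the reference point. Withhold outcomes and pay one randomly selected trial at the end. A third possibility is that repeated inductions reveal the purpose, leading people to correct for their mood or give the ratings they think you want. A single induction and a debrief that starts with open questions would address that. Finally, published effects are often overestimates, so check whether the two estimates differ by more than their uncertainty allows.

Start with the data you have. Plot response times and choice consistency by block, and estimate the mood effect in each, allowing for the different probabilities and payoffs. Faster, more rule-bound choices alongside a shrinking effect would support practice. Dependence on previous winnings would point to feedback. Bear in mind that early pairs with an obvious best option cannot show much of a mood effect anyway.

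The decisive test is to randomise participants to meet the key pairs in either block one or block three, keeping everything else identical, and test the interaction between mood and position. That needs a large sample, so if you mainly want the replication, put the key pairs straight after the first induction, match the original amount of practice and preregister that block as the primary test. Move everything else later, expecting those trials to understate any mood effect. Power it for perhaps half to two thirds of the original effect. If it remains small in that position, the smaller estimate is probably nearer the truth.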